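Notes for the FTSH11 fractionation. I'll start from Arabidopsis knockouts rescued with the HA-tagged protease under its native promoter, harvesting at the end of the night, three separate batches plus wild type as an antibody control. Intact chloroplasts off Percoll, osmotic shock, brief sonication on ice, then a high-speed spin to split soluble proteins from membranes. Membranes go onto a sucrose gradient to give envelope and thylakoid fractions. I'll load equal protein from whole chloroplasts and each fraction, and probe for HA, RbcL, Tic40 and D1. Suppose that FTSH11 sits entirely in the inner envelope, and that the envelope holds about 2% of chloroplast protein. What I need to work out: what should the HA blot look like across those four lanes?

At equal protein loading, the HA signal reflects the amount of tagged protease per microgram of each fraction. If all the FTSH11 lies in a compartment holding 2% of chloroplast protein, pure envelope is enriched by 1/0.02, or 50-fold. A 10 µg whole-chloroplast lane contains only 0.2 µg of envelope protein, against 10 µg in a pure envelope lane.

Sonication could produce small thylakoid fragments that travel with the envelope, raising the possibility of a thylakoid protein appearing to live there. Such contamination, however, would not give the expected enrichment. Even if thylakoids made up 20% of the envelope fraction, a thylakoid protein would show only about a fifth of its thylakoid-lane intensity there, and would follow D1. For a true envelope protein, the same contamination merely lowers enrichment from 50-fold to 40-fold. The two patterns remain easy to distinguish.

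Carryover in the other direction could produce a thylakoid band. If thylakoids hold roughly half the chloroplast protein and retain 10 to 30% of the envelope, their lane would show about 0.2 to 0.6 times the whole-chloroplast signal. That is around a hundredth of the envelope signal, and matching Tic40 carryover would explain it.

The blot should therefore show a strong HA band in the envelope, a faint one in whole chloroplasts, essentially nothing in the RbcL-rich soluble fraction, and nothing or a trace in thylakoids. The envelope band should be up to about 50 times stronger than the whole-chloroplast band, follow Tic40, and be absent from wild type. An exposure that keeps the envelope band unsaturated may barely show the whole-chloroplast band, so both short and long exposures will be useful.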